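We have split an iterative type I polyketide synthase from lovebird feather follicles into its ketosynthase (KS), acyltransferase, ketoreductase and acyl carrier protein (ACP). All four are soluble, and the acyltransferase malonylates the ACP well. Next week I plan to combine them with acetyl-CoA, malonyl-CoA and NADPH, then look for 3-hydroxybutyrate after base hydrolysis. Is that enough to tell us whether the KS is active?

Add a parallel reaction next week with *E. coli* holo-ACP replacing the lovebird carrier, using 100 µM holo protein in each. A detached ACP can accept malonyl groups yet yield nothing with a working KS. A naturally free-standing carrier can succeed where new boundaries and conditions fail, although the evidence is narrow. Confirm KS priming and loading of both carriers by mass spectrometry. KS-dependent product with either carrier establishes activity. If both reactions are empty, suspect the KS fragment too, and test the full-length synthase before calling it inactive.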